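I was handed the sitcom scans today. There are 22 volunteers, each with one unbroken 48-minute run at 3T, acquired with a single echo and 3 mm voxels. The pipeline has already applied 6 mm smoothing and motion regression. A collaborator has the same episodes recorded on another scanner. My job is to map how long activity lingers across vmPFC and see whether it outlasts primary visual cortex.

These time series come from tissue beside air-filled sinuses, where small movements and breaths change an already distorted field. Smoothing will have averaged away much of the thermal noise, so what remains may be slow. I therefore can't call long timescales conservative. My worst voxels could look slowest, with signal quality explaining perhaps half the map's variance.

I need the means from before denoising, so I can divide by temporal standard deviation and get tSNR. Then I'll fit a·exp(−bt) + c over roughly 100 seconds of autocorrelation and take ln[a/(0.1 − c)]/b as the decay time, flagging anything with c ≥ 0.1.

Does decay actually rise as tSNR falls here? The literature is inconsistent, so I'll plot it, then retry with less smoothing and stronger filtering, bearing in mind that filters remove slow neural signal too.

What matters most is regressing out tSNR within each dataset and correlating my residual map with our collaborator's. A match would be encouraging, though shared anatomy could produce one.

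For the visual comparison, I'll match voxels on tSNR and trust the ordering over the seconds.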